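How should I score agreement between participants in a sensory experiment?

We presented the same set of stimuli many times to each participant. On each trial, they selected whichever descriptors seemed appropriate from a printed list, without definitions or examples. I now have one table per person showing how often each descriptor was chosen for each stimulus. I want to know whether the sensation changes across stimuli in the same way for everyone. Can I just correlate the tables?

Best answer: Your descriptors came without definitions, so each participant decided what they meant. Two people could notice exactly the same transition, with one moving from "dull" to "sharp" and the other from "pressing" to "stinging." Their tables would barely correlate. Subtracting each descriptor's average would not rescue the comparison, since the changes would still belong to different descriptors.

Compare how far apart each person places the stimuli instead. Take two rows of one person's table, subtract the proportions word by word, square the differences, add them, and take the square root. Repeat for every pair, giving n(n−1)/2 distances for n stimuli. Leave out each stimulus's zero distance from itself, which would inflate agreement. Then calculate Pearson's r between the distance lists of every two participants and take the mean.

Report your table correlation too, as a measure of shared vocabulary. A high distance correlation says that people find the same stimuli relatively alike or unlike, although it cannot show that their sensations are identical.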